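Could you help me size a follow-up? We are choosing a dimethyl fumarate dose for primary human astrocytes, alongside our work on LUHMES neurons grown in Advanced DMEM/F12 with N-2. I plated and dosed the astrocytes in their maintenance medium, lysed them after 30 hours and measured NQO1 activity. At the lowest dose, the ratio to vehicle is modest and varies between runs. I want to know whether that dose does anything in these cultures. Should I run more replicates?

Yes, more independent runs are the right next step. Replication would be futile if the vehicle cells were already at their Nrf2 ceiling, which can happen when astrocytes are transferred into Advanced DMEM/F12-based neuronal medium. Yours stayed in maintenance medium from plating to lysis, so the neurons' medium cannot have affected them.

1. Decide on the smallest induction that would matter, and call its natural logarithm d.
2. For each existing run, average the technical wells and calculate ln(treated / vehicle), using activity per milligram of protein. Call the standard deviation of these values s.
3. For 80% power at a two-sided 5% level, start from n ≈ 8 × (s / d)² runs. Refine this with a paired t-test power calculation, because the shortcut underestimates small sample sizes. Allow a margin if s comes from only a few runs.
4. Include vehicle, the low dose and 40 µM dimethyl fumarate as a reference on each plate. Keep the 30-hour exposure and stay within the assay's linear range.
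5. Report the geometric mean induction and its confidence interval, counting each independent run once.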